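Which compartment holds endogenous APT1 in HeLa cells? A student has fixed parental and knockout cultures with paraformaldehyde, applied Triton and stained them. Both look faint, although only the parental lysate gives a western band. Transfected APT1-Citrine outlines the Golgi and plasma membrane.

Staining requires both protein and an accessible epitope. The blot establishes the protein and shows recognition after denaturation, so denaturing the cells may supply access. Therefore, substitute 5% SDS in Tris-EDTA, pH 9.0, for Triton, incubate for 30 minutes, and heat for 5 minutes at 95°C. Cool, wash, block and stain. The signal this uncovers is predominantly mitochondrial. Citrine reports only the fusion, whose location seems tag-driven, so it cannot be your benchmark. Because laboratories have had uneven success, compare both preparations and require the signal to vanish in the knockout.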